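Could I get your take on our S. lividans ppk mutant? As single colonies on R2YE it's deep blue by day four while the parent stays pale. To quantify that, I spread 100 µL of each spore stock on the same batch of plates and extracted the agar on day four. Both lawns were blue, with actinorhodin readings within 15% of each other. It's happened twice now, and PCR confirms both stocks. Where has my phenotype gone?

Your phenotype is most likely hidden by the change from colonies to lawns. A dense lawn probably exhausts phosphate much sooner, and phosphate limitation promotes actinorhodin production, so the parent can turn blue too. The mutant may also simply start earlier, with the parent catching up by day four. Unequal spore titres could add to this, since 100 µL of each stock need not contain the same number. The density effect is not consistent from lab to lab, so check it with your own pair.

1. Titre both stocks, then plate matched inocula of about 100, 10^3, 10^4 and 10^6 CFU on one batch of R2YE, at 20 mL per plate. A difference that fades as density rises confirms that density is responsible.
2. Photograph daily and extract triplicate plates on days two to five, which will catch a difference in timing.
3. Measure total actinorhodin by extracting agar and mycelium with 1 M KOH, clearing by centrifugation and reading at 640 nm. Normalise to dry biomass from parallel cellophane plates, checking that the cellophane does not alter the colour pattern.
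4. Quantify at a density that keeps the parent pale, starting with about 10^3 per plate. If you need lawns, try earlier sampling before extra phosphate, which can repress both strains.

If those plates never separate, quantify from plates with 50 to 100 colonies each, where you know the phenotype shows. Keep the strains on separate plates so that diffusing pigment and signals do not blur the comparison.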